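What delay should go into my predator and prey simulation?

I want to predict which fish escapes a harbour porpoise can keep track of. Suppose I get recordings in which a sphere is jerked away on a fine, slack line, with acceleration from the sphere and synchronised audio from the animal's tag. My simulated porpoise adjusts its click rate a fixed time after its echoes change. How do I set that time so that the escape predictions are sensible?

The natural first try is the interval from accelerometer onset to slower clicking. But your model starts counting when echoes change, and the sensor can fire earlier. On slack lines it can lead range reversal by about 100 ms, potentially doubling your delay and making escape look too easy. Evidence for that size is sparse, so inspect 10–20 of your own pulls.

Stack the click-aligned echo envelopes. Mark sensor onset, the first departure of echo range or level from trend, and the point where range starts growing. Calculate the response delay from each.

Don't automatically pick the reversal. The gap could be line tightening and rotation that the animal misses, but it could also contain detectable movement, making your simulated porpoise too quick.

If the gap is large, ask for trials with slack take-up alone and with no pull. If take-up is ignored, use the echo departure when it is well before reversal, and otherwise the reversal. Without that assurance, run the simulation across all three delays and trust only the predictions that hold throughout.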